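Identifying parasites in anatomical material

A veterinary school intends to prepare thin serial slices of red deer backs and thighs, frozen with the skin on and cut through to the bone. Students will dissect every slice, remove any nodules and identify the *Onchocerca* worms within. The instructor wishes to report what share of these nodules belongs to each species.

Species shares become misleading when red deer are skinned and only the hide is searched. Observation at skinning, though not backed by counts for each surface, shows that *O. jakutensis* nodules follow the hide while *O. flexuosa* nodules remain on the carcass. Here nothing is stripped away. Each slice contains skin, loose tissue, fascia and muscle together, so nodules of both species reach the bench wherever they lie. The class should dissect as planned and divide the nodules of each species by the total identified.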